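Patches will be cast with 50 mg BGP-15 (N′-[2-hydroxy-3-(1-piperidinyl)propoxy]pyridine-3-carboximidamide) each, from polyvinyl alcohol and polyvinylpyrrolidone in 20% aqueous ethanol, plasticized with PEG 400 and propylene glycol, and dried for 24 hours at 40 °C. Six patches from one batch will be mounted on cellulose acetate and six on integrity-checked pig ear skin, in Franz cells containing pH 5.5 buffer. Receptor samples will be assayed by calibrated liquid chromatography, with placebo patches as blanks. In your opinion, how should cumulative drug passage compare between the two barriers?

Polyvinyl alcohol and polyvinylpyrrolidone form a hydrophilic matrix that swells on contact with water and releases dissolved drug. Cellulose acetate is a water-wetted, porous support offering little resistance to a molecule of about 278 Da, so that arm mainly measures release from the patch. Intact pig skin adds the stratum corneum, whose lipids the drug must enter and cross.

BGP-15 is small enough to permeate skin, but it is hydrophilic, and its piperidine group is almost entirely protonated at pH 5.5, which hinders entry into those lipids. Propylene glycol may assist penetration, though not enough to remove the barrier. Some drug will also remain in the tissue. Using one batch, integrity-checked skin and placebo blanks makes the comparison fair.

Cumulative passage should therefore be clearly higher through cellulose acetate, rising early and levelling off as release nears completion. Pig skin should show a lag followed by slower, more variable passage, probably at least severalfold lower over the same period, although the exact ratio must come from the measurements.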